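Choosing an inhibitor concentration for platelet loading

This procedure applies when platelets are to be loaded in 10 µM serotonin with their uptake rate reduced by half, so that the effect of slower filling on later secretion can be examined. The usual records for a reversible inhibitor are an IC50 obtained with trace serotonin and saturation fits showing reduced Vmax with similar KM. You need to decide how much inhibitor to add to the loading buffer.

1. Treat the recorded IC50 as provisional. Scatter in KM can obscure an uncompetitive contribution, because loading drives transporters into the inward-facing state that some inhibitors prefer. If IC50 falls threefold, your intended 50% block becomes about 75%.

2. Obtain whole inhibition curves together at trace serotonin, near KM, and at 10 µM. This matters most, since it tests potency under loading conditions. Use linear uptake times and matched preincubations, because earlier serotonin exposure may influence the shift.

3. Compute IC50(trace)/IC50(10 µM) with confidence limits. Limits wholly above 1 show that the recorded value would inhibit too much.

4. Dose at the IC50 measured in 10 µM serotonin. For other loading levels, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]) and Kic and Kiu are the apparent constants at rest and saturation.

5. Repeat for each inhibitor or buffer. The threefold estimate is thinly supported, and changing ion gradients can change which conformation accumulates. Do not apply this calculation to irreversible inhibitors.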